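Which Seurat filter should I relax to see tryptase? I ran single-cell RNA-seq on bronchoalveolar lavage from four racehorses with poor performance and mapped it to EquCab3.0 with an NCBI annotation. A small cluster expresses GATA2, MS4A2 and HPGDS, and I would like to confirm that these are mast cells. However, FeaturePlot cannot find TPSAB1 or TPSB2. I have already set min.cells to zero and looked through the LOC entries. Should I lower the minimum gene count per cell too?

Leave the filters alone and try `FeaturePlot(obj, features = c("RET", "MS4A2", "FCER1A"))`. Horse tryptase appears to be filed under RET in this assembly's annotation, reportedly in NCBI release 103. Admitting more cells cannot change a gene's name, and browsing LOC entries skips genes that already have a respectable symbol.

Next, run `FindMarkers` on your cluster and order the table by fold change. Whenever a classic marker is missing, an implausible gene near the top deserves attention. See whether RET is there and whether it lights up the same cells as the other two genes.

Coexpression alone will not tell you what the gene is, so pull its protein sequence from your annotation and align it to the human tryptases. A tryptase should match closely, keep the catalytic histidine, aspartate and serine, and be about 275 residues long, against roughly 1,100 for the receptor kinase.

If yours passes, caption it "tryptase (annotated as RET)" and fix the mapping before any pathway work. The case is strong but indirect, and you should repeat the check if you change annotation.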